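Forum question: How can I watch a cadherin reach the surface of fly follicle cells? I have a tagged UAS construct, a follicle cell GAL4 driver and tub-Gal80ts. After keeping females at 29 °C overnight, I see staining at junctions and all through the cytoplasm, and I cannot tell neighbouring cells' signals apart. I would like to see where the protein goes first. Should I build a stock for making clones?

Best answer: Try two hours at 29 °C first. Although you might expect blank tissue, that can give detectable protein in single, well-separated cells, avoiding overnight induction's mixture of protein ages. Fix some ovaries immediately, return the remaining females to 18 °C, and sample hourly. Take full-depth stacks at high magnification, checking perinuclear puncta with Calnexin, since new protein in the endoplasmic reticulum can resemble endosomes. This behaviour is known from Notch in wing discs, so calibrate your tissue: lengthen the pulse if nothing appears, and shorten it if labelled cells merge.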